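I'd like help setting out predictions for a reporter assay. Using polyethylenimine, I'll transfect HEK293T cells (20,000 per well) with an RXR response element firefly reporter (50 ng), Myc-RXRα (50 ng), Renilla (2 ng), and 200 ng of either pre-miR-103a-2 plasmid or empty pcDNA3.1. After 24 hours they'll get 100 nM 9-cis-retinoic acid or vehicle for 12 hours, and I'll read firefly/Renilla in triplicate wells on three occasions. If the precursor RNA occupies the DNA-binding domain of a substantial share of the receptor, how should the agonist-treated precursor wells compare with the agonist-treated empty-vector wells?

I picture a transfected cell taking up all the plasmids together and spending 24 hours accumulating receptor and precursor. When 9-cis-retinoic acid arrives, it binds the ligand-binding domain, but only receptors that can also engage the response element will drive firefly transcription. Those with RNA occupying the DNA-binding domain should contribute little.

Will the precursor still be there during those 12 hours? Each hairpin is liable to be exported and diced, but the plasmid keeps supplying more, and 24 to 36 hours is within the period of strong expression. Given the substantial occupancy being assumed, turnover should not erase the effect.

Could the remaining free receptor saturate the reporter? Overexpression may provide some reserve, so I would not expect the signal to fall in exact proportion to occupancy. Hiding the effect entirely would require the elements to stay nearly full after a substantial loss of available receptor. With many reporter copies and a receptor that must bind as a dimer, partial buffering seems more likely.

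I also wonder whether the cell would respond to the precursor, or to mature miR-103, by making less luciferase or responding poorly to agonist. Total DNA is matched, Renilla corrects for most general expression changes, and a short, nuclear-made hairpin is unlikely to shut down translation in HEK293T cells. A misleading result would require a sizeable selective effect on firefly or the receptor pathway, and nothing here particularly suggests one. Similar raw Renilla and Myc-RXRα levels would support that reading.

I therefore predict lower firefly/Renilla in agonist-treated precursor wells than in agonist-treated empty-vector wells, probably still above vehicle because some receptor remains free. Vehicle values may also fall somewhat, so fold induction could shrink less than the agonist-treated ratio does. That result would fit competition for the DNA-binding domain, although the reporter alone would not locate the RNA's binding site.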